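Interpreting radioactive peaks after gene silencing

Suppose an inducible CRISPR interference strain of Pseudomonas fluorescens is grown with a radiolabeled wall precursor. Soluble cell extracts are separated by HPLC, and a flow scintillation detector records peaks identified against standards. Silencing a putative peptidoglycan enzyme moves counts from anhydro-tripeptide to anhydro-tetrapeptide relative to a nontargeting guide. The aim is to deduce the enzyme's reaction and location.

One would normally infer reduced cytoplasmic trimming, but that assumes the wall releases the same mixture in both cultures.

Consider only tetrapeptide and tripeptide fragments. Let w be the fraction released as tetrapeptide, and let c be the fraction of those subsequently shortened in the cytoplasm. In this simplified picture, the observed tetrapeptide share is T = w(1 − c). Silencing an L,D-carboxypeptidase lowers c. Silencing a periplasmic L,D-transpeptidase, which makes tripeptide stems in the wall, raises w. Both raise T, whatever detector is used, so each factor needs its own measurement.

To probe c, measure UDP-MurNAc-tetrapeptide, which accumulates when Mpl reuses untrimmed peptides. To probe w, digest sacculi with muramidase and look for lost tripeptide stems and 3-3 cross-links. Finally, delete ampG in the knockdown and control, and count fragments in cells and medium. Without import, c approaches zero and T approaches w. Any remaining difference therefore suggests action outside the cytoplasm.

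Experimental support is narrow, and partial silencing may weaken each signal, so verify the assignment with purified protein and a functional fluorescent fusion.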